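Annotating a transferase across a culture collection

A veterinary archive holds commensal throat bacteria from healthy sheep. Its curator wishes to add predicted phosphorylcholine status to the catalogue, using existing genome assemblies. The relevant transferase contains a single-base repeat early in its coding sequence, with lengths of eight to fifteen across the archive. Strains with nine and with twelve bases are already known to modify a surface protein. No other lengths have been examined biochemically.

Each in-frame length needs its own evidence of activity. Nine and twelve have that evidence, so otherwise matching genes are catalogued ON. Eight, ten, eleven, thirteen and fourteen differ from nine by amounts not divisible by three, and these early frameshifts are predicted OFF.

Fifteen looks like the next active member of the series. However, it encodes one more amino acid than the longest proven allele, and a transferase can lose its function through one added residue. Support for this caution is limited to one enzyme, so it justifies withholding a call without proving inactivity. Record the intact frame in one field and "unresolved" in a separate function field. Quote prevalence as a range, first excluding and then including these isolates.

To complete the entry, test several independent fifteen-base isolates by mass spectrometry against active and frameshifted strains. Resequence the repeat from the tested material and establish that the target protein is expressed. Enter ON if the modification is reliably found and OFF if it is reliably undetectable. Disagreement should prompt inspection of other pathway genes.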